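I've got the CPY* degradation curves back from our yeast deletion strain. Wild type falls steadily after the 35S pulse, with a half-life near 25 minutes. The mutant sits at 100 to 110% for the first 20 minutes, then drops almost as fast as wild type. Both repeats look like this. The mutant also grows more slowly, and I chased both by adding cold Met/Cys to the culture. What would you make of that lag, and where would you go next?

I'd suspect a slow chase first. Adding cold Met/Cys doesn't always end the pulse. A slower-growing mutant may take longer to flush its labeled amino acid pool, so continued synthesis masks early degradation. The nearly normal later slope suggests ERAD is largely intact.

Repeat both strains at matched log-phase density, washing into medium with excess cold Met/Cys, with and without about 200 µg/mL cycloheximide. Sample every 5 to 10 minutes early on, and measure total TCA-precipitable counts. If the mutant's counts keep rising without the drug, or either change removes the lag, it was the chase. If only cycloheximide stops the rise, use it from the start of the chase in both strains, checking that it doesn't change the later slopes.

If the lag survives with flat counts, it's probably a real delay before degradation, such as recognition or glycan trimming. Confirm it by complementing the deletion, include an unrelated slow grower, and fit lag and decay rate separately.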